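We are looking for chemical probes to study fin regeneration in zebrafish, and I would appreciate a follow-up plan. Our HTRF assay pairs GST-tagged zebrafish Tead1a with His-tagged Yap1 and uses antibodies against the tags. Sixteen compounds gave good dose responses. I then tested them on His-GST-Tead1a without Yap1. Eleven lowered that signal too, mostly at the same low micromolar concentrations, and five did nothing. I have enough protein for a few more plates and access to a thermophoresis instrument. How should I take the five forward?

Keep all sixteen for now. Your second assay contains Tead1a, the protein you want compounds to bind, so activity without Yap1 does not establish an artefact. The eleven could include your best ligands. Matching potencies do not count against them, since a single binding event could drive both curves.

Having both tags on one chain does not make the signal immune to ligands. GST forms dimers, so some energy transfer may occur between molecules whose association a ligand could change. That mechanism is plausible but has not been demonstrated.

1. Spend your next plates on a tag-only control, His-GST. Adjust His-GST-Tead1a to give the primary assay's signal, then use His-GST at the same molar concentration to keep dimerisation comparable. Keep the antibodies and buffer identical.

2. Titrate all sixteen compounds in the three assays. Compute R = 10,000 × emission at 665 nm / emission at 620 nm, followed by percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Examine the donor channel separately for optical interference.

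3. Let His-GST decide the rejections. Discard anything that inhibits it at concentrations comparable to the primary assay. A compound that leaves it flat while inhibiting His-GST-Tead1a is a candidate Tead1a binder. A compound flat in both controls stays too, although its binding site is unknown.

4. Use thermophoresis to measure binding to Tead1a without GST. Run the candidates alongside the compounds that spared both controls. Do not treat the HTRF EC50s as affinities, and extend the titration well above them if solubility allows, since binding could be around tenfold weaker.

5. Check disruption of native Tead1a and Yap1 by co-immunoprecipitation, normalised to recovered bait. Then measure Tead-dependent transcription in cells before moving to fins.

Nobody knows how reliably this control pattern predicts binding, and aggregation or unfolding of Tead1a could mimic it. The last two steps will show which compounds merit fish experiments.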